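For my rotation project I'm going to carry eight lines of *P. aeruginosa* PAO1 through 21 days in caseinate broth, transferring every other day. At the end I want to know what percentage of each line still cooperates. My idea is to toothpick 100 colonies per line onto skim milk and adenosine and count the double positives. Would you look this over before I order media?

Double positives from casein-passaged PAO1 include rpoS mutants, which grow poorly on their own and outgrow cooperators from low frequency. By day 21 these cheaters can account for a quarter or so of a line, and your plates would score them as cooperators.

Order N-acetyl-L-glutamate and use it at 0.5% as the sole nitrogen source in M9 agar with 0.5% sodium pyruvate. Toothpick every colony onto it, next to the parent and its rpoS null, and incubate for 24 hours at 37°C. Patches that barely grow, or fail outright, have most likely lost RpoS. Leave them out of your cooperator percentage.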